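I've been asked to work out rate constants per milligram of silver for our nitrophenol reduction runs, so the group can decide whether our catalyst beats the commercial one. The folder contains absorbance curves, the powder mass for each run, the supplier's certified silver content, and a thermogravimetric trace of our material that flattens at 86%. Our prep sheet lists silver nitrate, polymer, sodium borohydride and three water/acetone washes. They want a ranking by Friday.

Everything gets divided by silver mass, so I need to trust that first. Can I use 86%? Only as a maximum. Borohydride leaves sodium borate behind, and those acetone washes could have kept dropping it back into the pellet. It would still be sitting in the pan at the end of the trace.

If salt makes up a fifth or so of the crystalline material, we have about a sixth less silver than we think, and our catalyst will look less active than it is. That could reverse a close ranking. There is too little evidence behind that size for me to borrow it as a correction.

I'll digest a weighed portion in nitric acid and request silver by plasma emission. Then I'll multiply each run's powder mass by the measured fraction and divide the rate constant by that product. If the assay falls below 86%, I'll request boron and sodium as well. Until it comes back, I'll mark our activity per milligram as a lower bound.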